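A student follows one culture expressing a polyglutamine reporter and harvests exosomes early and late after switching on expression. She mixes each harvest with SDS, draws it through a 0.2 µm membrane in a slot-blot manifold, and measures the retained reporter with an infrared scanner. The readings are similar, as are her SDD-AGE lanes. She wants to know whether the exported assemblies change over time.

**Do her measurements establish that nothing changed?**

They do not. Filters favor large aggregates, while SDD-AGE resolves small oligomers poorly. Both lose assemblies that SDS dissolves, so the harvests could contain very different amounts of small species.

**How should she compare them?**

She should fix subunit contacts before detergent can break them. Intact exosomes in PBS, matched for reporter content, receive fresh glutaraldehyde at a final 0.005% for 15 minutes at 37°C. She then quenches with Tris, runs SDS-PAGE, and immunoblots, comparing the shares of monomer, discrete oligomers, and larger material over independent time courses. For this reporter, she should titrate the dose so that oligomers appear while lysate containing only soluble reporter remains monomeric.

**Would a smear in the late harvest demonstrate aggregation?**

It would not do so alone. Exosomes carrying purely soluble protein can smear after cross-linking even though the corresponding lysate does not, perhaps through crowding. She must run both controls beside her harvests. Discrete bands that persist when exosomes are sonicated before treatment are more convincing.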